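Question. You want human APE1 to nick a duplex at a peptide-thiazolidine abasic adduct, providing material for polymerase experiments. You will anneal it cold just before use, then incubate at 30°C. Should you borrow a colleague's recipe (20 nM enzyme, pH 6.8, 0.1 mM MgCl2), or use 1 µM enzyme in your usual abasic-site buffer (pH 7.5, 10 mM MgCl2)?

Model answer. Adduct reversion during duplex storage is no concern, since annealing is fresh. However, the usual buffer was chosen for a different substrate, and conditions tailored to one candidate can handicap another. Likewise, the fibroblasts that support primary lung cells make stem-cell-derived ones lose their identity markers. Here the adduct inherits the plain abasic site's buffer, so little would be cut, and the preparation might be abandoned as impossible.

Borrow the recipe. For unknown reasons, even micromolar APE1 barely cuts this adduct in the usual buffer, whereas about 20 nM saturates the reaction at pH 6.8 with 0.1 mM MgCl2. The half-life is roughly 17 minutes, so raise the yield by incubating longer. In a 3′-labelled pilot, confirm that the downstream fragment retains the peptide and runs more slowly than the plain abasic product.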